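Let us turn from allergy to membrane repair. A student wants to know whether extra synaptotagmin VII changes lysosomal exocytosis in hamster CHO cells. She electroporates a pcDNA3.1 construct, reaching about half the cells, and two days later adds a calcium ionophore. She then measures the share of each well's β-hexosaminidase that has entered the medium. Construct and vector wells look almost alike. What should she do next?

Her untransfected cells also empty their lysosomes, so any real difference appears at about half size. Her plasmid's neomycin resistance offers a quick remedy. In electroporated RBL-2H3 cells, 0.6 mg/ml G418 during the second day alone can lift transfectants from half to around nine tenths. That speed is unproven for her cells, so she should first titrate G418 over hours 24 to 48, tracking an EGFP resistance plasmid by flow cytometry. If enrichment works and secretion stays healthy, she should select construct and vector alike, wash, and compare equal numbers of survivors.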